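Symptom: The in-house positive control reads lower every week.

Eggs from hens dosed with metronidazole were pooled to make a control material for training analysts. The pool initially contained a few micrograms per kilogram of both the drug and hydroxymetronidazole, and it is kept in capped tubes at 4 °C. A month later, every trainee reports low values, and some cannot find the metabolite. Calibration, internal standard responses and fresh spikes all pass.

The usual response is to review extraction technique and service the instrument, but neither addresses residue lost inside the tube. A month of refrigeration can cost egg more than half its metronidazole and around three quarters of its hydroxymetronidazole. Fresh spikes and internal standards pass because they never shared that wait.

To fix the problem, prepare a new pool, assay it that day, and immediately freeze single-use portions at −20 °C. Expect them to hold for a month, and verify any longer shelf life. Freezing the old pool will not restore it.

Where only a refrigerator is available, multiply the initial parent level by 0.40 and the metabolite level by 0.25 to plan for one month. If either approaches the quantification limit, concentrate the extract by solid-phase extraction. Bracket the predicted and initial levels with validated matrix-matched calibration.

These factors are not well established and must not be used to adjust results. Track your own pool by measuring replicates against fresh standards and dividing by its original value.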